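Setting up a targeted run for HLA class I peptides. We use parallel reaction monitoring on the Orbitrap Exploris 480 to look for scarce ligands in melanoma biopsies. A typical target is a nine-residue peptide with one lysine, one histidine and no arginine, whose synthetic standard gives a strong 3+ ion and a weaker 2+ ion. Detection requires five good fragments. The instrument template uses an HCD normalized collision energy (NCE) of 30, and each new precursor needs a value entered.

A hasty entry of 30, or even 23, could make a ligand that is present look absent. This 3+ ion may peak in the mid-teens, roughly ten units below its 2+ form.

1. Count Arg, Lys and His, ignoring the N-terminal amine. Three charges exceed two basic residues, and the spare proton probably promotes cleavage at little energy.
2. Pencil in 16 for 3+ and 26 to 30 for 2+. Add nothing for needing five fragments, because several can already be abundant at 16.
3. Infuse the standard and sweep each charge from NCE 4 to 42 in steps of 2, with five scans per setting in random order. The ten-unit gap rests on little evidence, so measure it.
4. Average the scans, retain fragments of at least three residues, and discard precursor-derived ions. Maximize the fifth strongest fragment's absolute intensity, since it limits detection.
5. Check that the signal falls on both sides. Accept surviving precursor, because extra energy can destroy long fragments.
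6. Confirm the dominant charge by LC-MS, since infusion may differ, and save reference spectra at the chosen energy.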